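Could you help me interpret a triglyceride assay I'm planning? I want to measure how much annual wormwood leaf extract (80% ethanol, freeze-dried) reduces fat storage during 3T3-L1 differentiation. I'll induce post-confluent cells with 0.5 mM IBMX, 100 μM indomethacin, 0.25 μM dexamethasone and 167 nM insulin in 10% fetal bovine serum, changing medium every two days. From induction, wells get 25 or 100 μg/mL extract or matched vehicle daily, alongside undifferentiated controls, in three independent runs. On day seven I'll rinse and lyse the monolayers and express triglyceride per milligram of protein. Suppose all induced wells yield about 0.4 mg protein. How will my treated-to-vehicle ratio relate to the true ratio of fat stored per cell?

Triglyceride per milligram of protein is triglyceride per cell divided by protein per cell. Your treated-to-vehicle ratio therefore matches the per-cell ratio as long as the average cell contains similar amounts of protein in both groups.

The thing to consider is whether the extract shifts that denominator. It is present from induction, when 3T3-L1 cells go through roughly two rounds of division, so it could curb that expansion or kill cells at 100 μg/mL. A substantial effect of either kind would leave less protein in the treated wells, however, and yours all yield about 0.4 mg. To conceal a loss of a third of the cells, the remainder would each need about 50% more protein. There is little reason to expect that, particularly as cells held back from differentiating tend to accumulate less protein. Rinsing removes most serum protein, and any small residue is shared by both groups.

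With equal protein yields, normalisation divides both triglyceride values by the same number. For example, 60 μg in treated wells and 120 μg in vehicle wells would become 150 and 300 μg/mg, giving 0.50 either way.

Your ratio should closely match the true ratio of average fat stored per cell, with no correction needed. Calculate it for each dose within each run, and read a value of 0.50 as about half as much triglyceride per cell.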